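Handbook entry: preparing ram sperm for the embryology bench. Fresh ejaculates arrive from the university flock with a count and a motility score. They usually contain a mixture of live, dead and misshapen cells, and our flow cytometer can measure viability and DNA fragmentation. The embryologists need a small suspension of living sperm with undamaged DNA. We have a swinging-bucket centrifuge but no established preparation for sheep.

A hasty preparation would label everything floating on a dense layer as good sperm. In stallions, dead and DNA-fragmented cells also float on 40% iodixanol, which is only a cushion. The useful division lies near 30% (1.163 g/ml). Those values come from a few horses, so rams need their own calibration.

1. Spin semen over single layers of 20–60% iodixanol. Choose the lowest concentration at which sperm passage levels off. This sets the cushion but says nothing about quality.
2. Test lighter layers, assaying the cells above and below each. Find one that floats intact sperm while damaged ones sink, since this matters most. Find a lighter one that intact sperm sink through, to separate off light, malformed cells.
3. Prepare the outer layers, substituting your ram values from here on. For stallions, 60% stock and isotonic buffer are mixed 2:1 for 40% and 1:2 for 20%.
4. Dilute semen 1:1 with warm extender, then bring it to the separating density. Mixing 1:1 with stock gives 30%. Loading at cushion density would float both populations together.
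5. In a 15 ml tube, layer 2 ml each of cushion, semen mixture and light solution, in that order. Spin at 1,000 × g for 20 minutes at room temperature, so that intact and damaged cells move in opposite directions.
6. Lift off the surface band, where malformed cells are expected. Collect the band just beneath the light layer, keeping clear of the damaged cells on the cushion.
7. On a practice ejaculate, compare fragmentation, viability, motility and morphology in all bands with the input. The lowest band should hold the most DNA damage.
8. Calculate recovery as band volume times concentration, divided by total sperm loaded, to see whether you have enough. With stallions, expect to lose about half, and more from badly damaged samples.

Performance with frozen semen or whole ejaculates, and any effect on pregnancy rates, remains untested.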